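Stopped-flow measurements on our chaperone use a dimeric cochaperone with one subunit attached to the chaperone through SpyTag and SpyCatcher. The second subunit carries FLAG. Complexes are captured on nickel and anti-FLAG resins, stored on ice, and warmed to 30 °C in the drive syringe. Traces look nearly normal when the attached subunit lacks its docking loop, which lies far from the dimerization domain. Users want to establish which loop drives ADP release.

The FLAG subunit has no covalent attachment, and it waits in a warm syringe after its presence was last checked. Docking contacts may hold the entire assembly together. Without them, FLAG subunits can leave and form wild-type dimers that may stimulate the mutant complex.

1. Prepare wild type, each single deletion and the double deletion, so that both loops are tested against a baseline.
2. Keep early, stoichiometric FLAG fractions, since doubly tagged homodimers tend to elute later.
3. Gel-filter cold and shoot promptly to limit separation.
4. Hold each construct in reaction buffer at 30 °C for the syringe waiting time, then measure its mass by size exclusion with multiangle light scattering at that temperature. This is the deciding check, because stable wild type cannot vouch for a mutant.
5. Record chaperone alone and with unattached cochaperone. A mutant resembling the latter suggests stimulation by free dimers, though it does not prove it.
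6. Assign loop function only from single species of the expected mass. Otherwise, fast traces may reflect rescue and slow traces may reflect disassembly.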